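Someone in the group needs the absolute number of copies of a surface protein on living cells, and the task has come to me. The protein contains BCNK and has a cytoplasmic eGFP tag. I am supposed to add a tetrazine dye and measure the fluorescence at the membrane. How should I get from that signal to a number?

I mustn't mistake slowing for completion. At one IL-4 receptor site, labeling slows sharply within two minutes, reaching about a fifth after five minutes on ice at 1.6 µM. More dye, time or warmth brings diminishing returns, and more dye can harm cells.

Since labs' findings differ, I'll test my protein at 2, 5 and 30 minutes. I'll divide membrane signals by per-molecule brightness, measured by fluorescence correlation spectroscopy for eGFP and BCNK-reacted dye. Dye ÷ (eGFP ÷ 0.8) gives my labeled fraction, and I'll divide my counts by it.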